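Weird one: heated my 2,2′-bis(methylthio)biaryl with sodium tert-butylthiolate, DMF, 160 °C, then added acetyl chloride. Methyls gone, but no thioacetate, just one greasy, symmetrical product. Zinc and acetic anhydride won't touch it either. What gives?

You've most likely made the dibenzothiophene. The mechanism is uncertain, but once the first methyl comes off, the thiolate sits beside the carbon bearing the other SMe, and at 160 °C it may displace methanethiolate to close the five-membered ring. Overall you lose both methyls and one sulfur, leaving a greasy, symmetrical compound with nothing to acetylate or reduce.

The other candidate is the bridged disulfide from air oxidation, but zinc and acetic anhydride should have converted that to the bis(thioacetate), unless your zinc was inactive. Three checks will settle it:

- Get a mass spectrum by APCI or GC-MS. The dibenzothiophene is 32 lighter than the disulfide, although the latter can lose sulfur in a hot inlet.
- Look at the protons next to the biaryl bond, which typically move downfield to about 8.1 to 8.7 ppm in the planar dibenzothiophene, depending on the substituents.
- Treat a few milligrams with sodium borohydride in THF/ethanol, then excess acetic anhydride. If you get thioacetate, it was the disulfide and you can rescue the batch that way.

If it has cyclised, changing the quench is unlikely to help, because the damage most likely happens during heating. One trial at 110 to 120 °C is reasonable, following the sulfur count from early on, but ring closure may still beat the second demethylation.

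I'd switch to sodium in liquid ammonia with THF at −78 °C, starting with 50 mg of substrate and about 5 equivalents of metal. Quench with ammonium chloride and remove all the ammonia under nitrogen before adding acetic anhydride and triethylamine. Keep air out until acetylation is complete, since these dithiolates oxidise very easily.

If your aromatic system is easily reduced, go from the 2,2′-dibromide instead, using lithium-halogen exchange, sulfur, and then reduction and acetylation. Keep your present product too, since lithium metal can open dibenzothiophenes to a dianion that can be trapped with sulfur, provided the substituents tolerate it.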